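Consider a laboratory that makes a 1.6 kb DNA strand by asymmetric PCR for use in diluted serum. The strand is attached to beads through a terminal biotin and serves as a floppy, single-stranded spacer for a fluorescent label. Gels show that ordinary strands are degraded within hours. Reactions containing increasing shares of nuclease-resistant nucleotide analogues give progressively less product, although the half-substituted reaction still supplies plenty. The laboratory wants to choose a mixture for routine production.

Such gel patterns arise because serum nucleases cleave ordinary backbones, while protective analogues such as α-thio-dNTPs make synthesis less efficient. When the product must fold into wireframe origami, substitution should stay near 15–20%, since higher shares spoil folding well before PCR fails. This strand, however, is a spacer held by biotin, and it has no staples to bind or shape to adopt. The folding limit therefore does not apply. Proceed as usual by taking the highest share that supplies enough full-length product, here one half, and confirm its survival in serum on a gel.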